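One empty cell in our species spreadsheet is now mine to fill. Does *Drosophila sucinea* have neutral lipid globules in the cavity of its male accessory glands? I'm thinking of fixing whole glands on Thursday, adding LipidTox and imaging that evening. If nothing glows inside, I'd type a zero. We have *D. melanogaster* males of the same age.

A zero would be premature. *D. willistoni* globules scarcely show with LipidTox in whole glands but stain after puncture, and I'd be fooled if *D. sucinea* happens to match. I'll puncture some before staining, treat *D. melanogaster* identically as my positive, and check by differential interference contrast that secretion remains. Stained globules settle it as present. Otherwise, I'll try more opened glands with LysoTracker Deep Red, a cross-check that isn't lipid-specific. "None detectable" needs retained contents dark in both dyes and a working control. Meanwhile, I'm typing "unknown."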